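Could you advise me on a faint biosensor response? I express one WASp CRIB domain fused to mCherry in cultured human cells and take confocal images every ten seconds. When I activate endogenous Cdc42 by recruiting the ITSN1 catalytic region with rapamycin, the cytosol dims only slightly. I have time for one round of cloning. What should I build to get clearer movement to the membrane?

The natural first move is to add a second CRIB beside the first. With WASp, however, that puts the sensor on the plasma membrane before stimulation, even under a weak promoter, probably leaving less room for a response. The evidence is qualitative and covers one construct, so inspect your own resting cells.

Build CRIB–fluorescent protein–CRIB and dimericTomato–CRIB instead. Both partly avoid the problem and relocate better than a lone domain.

Image them and your current sensor before treatment, with free fluorescent protein as a reference, and drop anything with a pronounced rim. Then stimulate weakly expressing cells for about five minutes. Calculate 100 × (1 − after/before) from background-corrected cytosolic intensities. Expect the sandwich to lose about a fifth of its signal and the dimer nearly a third. Verify a rising membrane-to-cytosol ratio, using a membrane marker to rule out shape changes.

Finish by testing Rac and Rho activators and binding to anchored active GTPases. I would favor the dimer, or an N-WASP CRIB sandwich if excluding Rac is critical.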